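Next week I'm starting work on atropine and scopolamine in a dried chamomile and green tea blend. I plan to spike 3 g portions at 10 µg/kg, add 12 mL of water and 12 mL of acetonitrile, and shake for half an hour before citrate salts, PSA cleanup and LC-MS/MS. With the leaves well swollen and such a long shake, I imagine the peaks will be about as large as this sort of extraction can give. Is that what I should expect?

Expect smaller peaks than you would get by leaving the water out. That is how tropane spikes in dried herbal tea behave in citrate QuEChERS, and your half-hour shake will not close the gap. I would reorganize the week as follows.

First, set up the water-free procedure for green tea. Put 2.5 g of your blend in 20 mL of acetonitrile, give it 1 minute on the vortex mixer and 30 minutes on the shaker, and only then add the salts. You need 1 g of magnesium sulfate, 0.25 g each of sodium chloride and trisodium citrate dihydrate, and 0.12 g of disodium hydrogen citrate sesquihydrate. Vortex again, spin down, treat the extract with PSA and magnesium sulfate, and concentrate it twentyfold into methanol. Keep all those conditions together at first, and don't take bigger peaks as proof of complete recovery.

Second, find out what water does in your particular blend. Make four sets of replicate tubes from blank material, two dry and two wetted, all with the same acetonitrile volume, salts and shaking. Spike one dry set and one wetted set before extraction. Spike the other two in the final methanol, at the concentration full recovery would give.

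Third, work from uncorrected peak areas. For each condition, divide the area from the early spike by that from the late spike. If the wetted tubes give the lower value, water is costing you alkaloid during preparation. If their late spikes are weaker than the dry ones, water is adding suppression. If neither is true, it costs no spike signal in your blend.

Last, run a naturally contaminated tea both ways, calibrating in the corresponding blank extracts. This is the real test of your idea about swelling, because spiked alkaloid never has to escape from tissue. Unless those comparisons make a case for water, validate the dry version.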